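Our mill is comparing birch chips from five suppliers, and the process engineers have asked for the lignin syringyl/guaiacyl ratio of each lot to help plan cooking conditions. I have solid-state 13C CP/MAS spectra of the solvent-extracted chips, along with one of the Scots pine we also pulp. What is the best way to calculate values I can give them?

Fit a typical birch spectrum using peaks at 153 ppm (S), 148.5 ppm and 146.5 ppm (both G). Hold their positions, widths and shapes constant across lots, varying amplitudes alone. Report the area ratio A(153) / [A(148.5) + A(146.5)], which should approach HSQC and pyrolysis mass spectrometry values.

Avoid subtracting the pine. Its own 153 ppm shoulder probably strips out true S, so suppliers would rank about right but look too similar, at roughly half their ratios.

The support comes from poplar and varies between labs, so confirm a few birch lots by HSQC.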